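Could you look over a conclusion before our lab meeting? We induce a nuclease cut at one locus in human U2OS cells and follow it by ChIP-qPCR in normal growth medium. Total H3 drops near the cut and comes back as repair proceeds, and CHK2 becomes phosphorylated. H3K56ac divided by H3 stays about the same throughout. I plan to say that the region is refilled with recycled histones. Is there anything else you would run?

Calling those histones recycled would treat a missing mark as proof that it never arrived. In budding yeast, sirtuins appear to take H3K56ac off at a repaired break quickly enough to flatten this ratio, even during a checkpoint response. That is a narrowly supported inference, and you need to test it in human cells.

Repeat the experiment with and without nicotinamide, keeping this sirtuin inhibitor present from before H3 returns. The yeast dose is 25 mM, but titrate yours. Nicotinamide also inhibits PARPs, so compare cutting, repair and CHK2 phosphorylation between conditions. Take closely spaced samples as repair product emerges, because any peak may vanish despite treatment.

From the same chromatin, calculate (H3K56ac IP/input)/(H3 IP/input) near the cut and at an intact locus, and graph each relative to its uncut baseline. A brief rise specific to the treated break would suggest deposition and swift erasure.

Validate your antibody too, since human H3K56ac is scarce and cross-reactivity is a known problem. For the meeting, say that chromatin reassembles and the histones' origin remains unresolved.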